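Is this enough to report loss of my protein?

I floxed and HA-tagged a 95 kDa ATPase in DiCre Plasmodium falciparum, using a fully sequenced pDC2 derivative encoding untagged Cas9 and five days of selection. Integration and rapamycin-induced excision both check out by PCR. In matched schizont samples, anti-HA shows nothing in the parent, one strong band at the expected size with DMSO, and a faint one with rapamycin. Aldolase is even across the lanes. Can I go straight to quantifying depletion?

The standard approach is to compare against the untransfected parent, and its weakness is that the parent cannot reveal HA signal contributed by the editing plasmid. That matters when the plasmid encodes 3xHA-Cas9, which can remain after short selection and show up near 168 kDa, with an apparent fragment near 95 kDa. People in that position need an additional control expressing Cas9 without their tagged target.

Your Cas9 is untagged, though. However much remains, it cannot contribute an HA band, so your controls are appropriate and you can go ahead.

Use an unsaturated exposure, subtract local background, and divide each HA signal by the aldolase signal from its lane. Then calculate percentage depletion as 100 × (1 − normalised rapamycin signal / normalised DMSO signal). Repeat with independently treated cultures and state the harvest time.

Your band has the predicted size, is missing from the parent and falls after excision, so it is reasonable to assign it to the ATPase. Count the faint remainder as residual target, and present the excision PCR beside the blot.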